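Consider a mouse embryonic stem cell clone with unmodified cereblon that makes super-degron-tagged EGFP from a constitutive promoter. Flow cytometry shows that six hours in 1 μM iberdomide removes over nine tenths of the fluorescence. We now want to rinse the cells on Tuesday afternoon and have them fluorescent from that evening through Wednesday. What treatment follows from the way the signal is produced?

Reporter level P obeys dP/dt = synthesis − kP, where iberdomide raises k. Depletion is half-maximal around 0.1–1 nM, so 10 nM already works almost as fast as 1 μM.

Recovery requires k to fall and stay low. If rinsing left, hypothetically, a thousandth of the drug, 1 μM would leave an active 1 nM, whereas 10 nM would leave 0.01 nM. Retention is unproven, but after 0.1–1 μM, fluorescence rises at 3 h and drops by 6 h despite rewashing.

Therefore use 10 nM, and check 3, 6 and 24 h after rinsing, expecting roughly 70% of baseline throughout.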